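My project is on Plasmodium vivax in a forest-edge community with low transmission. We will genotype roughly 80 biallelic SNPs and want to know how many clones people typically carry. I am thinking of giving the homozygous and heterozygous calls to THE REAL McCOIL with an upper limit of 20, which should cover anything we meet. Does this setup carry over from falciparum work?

A lone haploid clone shows one allele at each SNP, in vivax as in falciparum, so samples without heterozygous calls should be estimated at about 1. The categorical method doesn't always manage this. In simulated low-transmission P. falciparum, maxCOI 20 with the default starting value of 15 sends some single-clone samples into the teens with no heterozygous calls. Most estimates are accurate, but the mean rises. A cap equal to the true maximum does better.

That evidence comes from falciparum simulations, but you would be running the same model, so take the same precautions. Choose a cap realistic for your community and keep the starting value within it. As a first attempt, use the largest clone count in earlier, independent local vivax reports, bearing in mind that this way of choosing has no established benefit.

Then plot your final estimates against the number of heterozygous calls per sample. Report the cap and starting value, and label samples with no such calls but estimates well above 1 as likely artifacts, including any stopped at the cap.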